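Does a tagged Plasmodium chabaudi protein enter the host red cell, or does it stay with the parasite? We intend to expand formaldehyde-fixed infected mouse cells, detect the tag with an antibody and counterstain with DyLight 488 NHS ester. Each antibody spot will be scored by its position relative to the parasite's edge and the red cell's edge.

Scoring position requires edges, and those come from the counterstain. In asexual P. falciparum, this dye highlights dense organelles in PBS, but outlines host, parasite and nuclear membranes when the dye solution contains 3% BSA. Blocking alone does not suffice. BSA might dampen the labelling of dense structures, or dye-bearing BSA might collect at membranes.

Your species could differ, so stain two pieces of one blocked gel at 10 µg/mL, one in PBS and one in 3% BSA/PBS, and image them identically. If BSA sharpens the rims, score your spots using that diluent.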